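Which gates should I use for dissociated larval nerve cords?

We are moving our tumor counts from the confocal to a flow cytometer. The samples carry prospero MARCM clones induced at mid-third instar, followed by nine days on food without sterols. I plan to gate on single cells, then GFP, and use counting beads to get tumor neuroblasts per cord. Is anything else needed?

Yes, you need a marker independent of GFP. After nine days, many of these neuroblasts are quiescent-like and GFP-negative, so your gate would discard them although they still contain Miranda.

Fix, permeabilize and stain for Miranda. Count all positive singlets per cord, then subtract the count from uninduced larvae matched for age and diet to estimate the excess neuroblasts. Read GFP only afterward.

This adaptation is untested, and dissociation loses both cells and positional information. Check it against counts of Miranda-positive clusters in intact sibling cords before relying on it.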